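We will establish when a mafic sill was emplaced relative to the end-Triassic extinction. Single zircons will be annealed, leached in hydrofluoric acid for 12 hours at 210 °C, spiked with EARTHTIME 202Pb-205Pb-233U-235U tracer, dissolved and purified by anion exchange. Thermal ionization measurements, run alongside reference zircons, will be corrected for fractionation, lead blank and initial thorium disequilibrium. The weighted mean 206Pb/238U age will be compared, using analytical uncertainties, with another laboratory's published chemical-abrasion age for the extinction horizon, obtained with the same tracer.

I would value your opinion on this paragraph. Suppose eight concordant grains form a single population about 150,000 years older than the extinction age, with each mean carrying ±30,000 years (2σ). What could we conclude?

The difference is 150,000 ± 42,000 years (2σ), combining uncertainties in quadrature. Analytical uncertainties are appropriate because the shared tracer calibration and decay constant cancel.

If the order proved wrong despite good reference zircons, the likeliest hidden cause would be a sample-specific difference between the studies. Residual lead loss could make the published age too young, particularly if its leach was milder, but both sets were chemically abraded, and loss usually scatters dates. Any loss in the sill would only shrink the gap. Differing blank and thorium corrections plausibly contribute a few tens of thousands of years, as a rough estimate. Removing the significance requires about 110,000 years, comparable to the largest possible correction for thorium exclusion.

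Standards would also miss zircon that grew before emplacement. However, mafic magma generally reaches zircon saturation only in late residual melt, and eight grains forming one population argue against inheritance.

The plan is sound, and the supported conclusion is that the sill crystallized about 150,000 ± 42,000 years before the dated extinction horizon. Small interlaboratory offsets could alter that interval but are unlikely to reverse it. The timing permits a contribution from intrusive magmatism to the extinction, without establishing causation.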